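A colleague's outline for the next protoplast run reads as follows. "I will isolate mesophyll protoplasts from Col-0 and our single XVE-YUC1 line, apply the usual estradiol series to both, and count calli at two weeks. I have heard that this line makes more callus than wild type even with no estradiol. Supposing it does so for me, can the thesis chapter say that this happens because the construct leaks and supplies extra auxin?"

A transgenic line and wild type can differ in more than transgene expression, so callus counts alone cannot identify the cause of a gap between them. State the uninduced gain plainly if you see it, then write, "This probably reflects leaky YUC1 expression supplying a small, helpful dose of auxin, although the insertion site or another difference between the lines could also produce it."

To go further, culture both genotypes with vehicle only and measure transgene transcript alongside callus. Use transgene-specific primers, because native YUC1 expression rises in culture and could mask a small leak. A gain with transcript fits a leak and should be confirmed in an independent line. A gain without transcript points to another line effect or a leak too small to detect.

Your choice of comparator does not depend on the explanation. Expressing everything relative to the line's own vehicle wells would erase the gain and could make YUC1 look useless. Keep both genotypes, report the line against identically treated Col-0 at every dose including zero, and use the sentence above.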